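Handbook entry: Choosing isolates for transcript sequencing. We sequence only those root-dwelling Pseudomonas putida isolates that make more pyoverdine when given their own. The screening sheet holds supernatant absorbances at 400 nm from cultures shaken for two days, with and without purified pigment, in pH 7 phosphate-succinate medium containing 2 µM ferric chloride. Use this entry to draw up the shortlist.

1. Rescreen before excluding anyone. Ferric chloride leaves controls iron-limited and already producing, so pigment that delivers iron can look inhibitory despite inducing synthesis.
2. Put pyoverdine into iron-free medium first, so it can capture iron before precipitation.
3. Add freshly dissolved ferrous sulfate to 2 µM, including in controls. This can repress synthesis for two shaken days without a chelator.
4. Confirm that each control grows with almost no pigment, since the evidence covers only one strain.
5. Shortlist isolates that exceed this control after you subtract the added dose, which also absorbs.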